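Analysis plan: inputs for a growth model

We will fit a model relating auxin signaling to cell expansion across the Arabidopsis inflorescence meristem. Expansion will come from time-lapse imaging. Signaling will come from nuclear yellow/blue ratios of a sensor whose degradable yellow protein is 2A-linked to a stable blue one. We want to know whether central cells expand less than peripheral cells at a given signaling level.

Before fitting, we will map a matched degron-free line, imaged and processed identically, with centers aligned and each image scaled to its mean ratio. One such reporter reads low centrally, so taking ratios at face value could inflate the model's central signaling.

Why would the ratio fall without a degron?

The cause is unknown. The dip occurs in that reporter, but whether sensors share it is unsettled.

Sensor values will enter the fit directly where our control is flat. Where it dips, we will flag them as possibly inflated and draw no conclusion requiring high signaling without independent support.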